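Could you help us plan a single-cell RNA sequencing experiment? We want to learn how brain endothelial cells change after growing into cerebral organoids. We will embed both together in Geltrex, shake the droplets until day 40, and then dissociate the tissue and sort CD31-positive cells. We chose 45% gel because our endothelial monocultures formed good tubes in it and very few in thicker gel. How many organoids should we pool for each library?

Settle the gel first, because your yield depends on cells reaching the tissue. Begin with 80% Geltrex, using 20 µL per 5 µL of cell suspension. Droplets break easily even at 60%, so 45% risks losing your samples during shaking. Poor monoculture tubes do not exclude 80%, because the gel is a temporary carrier that delivers cells to the organoid as it degrades, and networks form there. These thresholds have limited support, so pilot your lot, counting intact droplets and confirming ingrowth in sections. Then divide the cells needed per library by the pilot's sorted yield per organoid.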